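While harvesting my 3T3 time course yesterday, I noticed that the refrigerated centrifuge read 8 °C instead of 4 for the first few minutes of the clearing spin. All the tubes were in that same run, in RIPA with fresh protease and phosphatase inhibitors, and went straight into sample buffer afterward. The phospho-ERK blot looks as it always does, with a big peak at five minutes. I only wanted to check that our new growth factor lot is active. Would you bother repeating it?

No, I wouldn't repeat it. A few minutes at 8 °C in RIPA with fresh inhibitors is harmless, and every tube had the same spin before going straight into sample buffer. Slight warming would, if anything, cost you a little phospho-ERK signal, and it could not create a peak at five minutes.

You wanted to know whether the new lot is active, and your usual strong response shows that it is. Note the lot number and the temperature in your notebook, and go ahead and use it.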